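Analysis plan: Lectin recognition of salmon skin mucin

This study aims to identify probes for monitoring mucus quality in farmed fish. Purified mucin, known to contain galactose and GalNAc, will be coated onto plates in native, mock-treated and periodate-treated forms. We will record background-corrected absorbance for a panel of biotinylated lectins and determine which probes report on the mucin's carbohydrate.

For each lectin and periodate dose, we will calculate oxidized minus mock-treated signal and test it two-sidedly. Oxidized wells will not define zero, because 3-substituted galactose and GalNAc survive treatment. We predict losses for strong binders of terminal sugars and allow gains for weak binders whose ligands may be buried. Such exposure is plausible but unproven for this mucin. A gain will count as carbohydrate recognition if competing sugar inhibits it, it survives aldehyde reduction, and an oxidized nonbinding glycoprotein stays negative. Persistent binding alone will not establish glycan independence.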